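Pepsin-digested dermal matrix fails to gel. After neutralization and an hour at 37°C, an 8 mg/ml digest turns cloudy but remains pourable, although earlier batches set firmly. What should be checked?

Check the final pH and salt concentration first. Cloudiness suggests that collagen is assembling or precipitating without forming a continuous network. The likely causes, in order, are:

1. Neutralization is off. Working on ice, add one tenth of the digest volume of 0.1 M NaOH (for a 0.01 M HCl digest) and one ninth of 10x PBS. Confirm pH 7.2 to 7.6 after mixing, then incubate undisturbed.
2. Digestion is incomplete. Visible particles mean less collagen is dissolved than intended. Mill finely and stir 10 mg/ml matrix with 1 mg/ml fresh pepsin for 48 to 72 hours at room temperature, keeping the pH near 2 to 3.
3. The collagen is damaged. A smooth but watery digest suggests overheating, prolonged digestion or irradiation. Remake it from cold-milled, unirradiated material, and freeze aliquots promptly.
4. The powder contains residual fat or detergent. Suspect this with a new lot that is greasy or foams, and repeat the delipidation or washing.

The quickest comparison is to neutralize the failed digest beside a previously good one, using fresh solutions. If both set, neutralization was responsible. If only the old one sets, spin the suspect digest: a large pellet indicates underdigestion, while smeared collagen bands on SDS-PAGE indicate degradation. Underdigested material can often be rescued with fresh pepsin and another day, provided it is still acidic.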